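A cancer researcher would reasonably take the lump between the calipers to be tumor. In a mouse's cheek, however, small tumors are buried in muscle, and nearly all the apparent volume can be healthy tissue. CT imaging reveals the excess by comparing the affected cheek with the opposite one.

In general, a reading that includes what was already there exaggerates what is new, especially when little is new.

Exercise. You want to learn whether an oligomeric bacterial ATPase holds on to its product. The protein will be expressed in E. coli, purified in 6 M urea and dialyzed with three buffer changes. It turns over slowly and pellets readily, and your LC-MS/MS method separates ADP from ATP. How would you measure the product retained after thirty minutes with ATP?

Solution. An endpoint measurement pools old material with new. The pellet's ADP is the lump, freshly made ADP is the tumor, and any ADP predating the reaction is the muscle. Counting it all could suggest product retention where none occurs.

Even after urea and extensive dialysis, protein can carry traces of ADP and ATP, probably from the host. An ATP-only blank omits these, so supply an opposite cheek: the same batch incubated without ATP. Pellet and wash both protein samples, with ATP-only and buffer blanks, and extract in 80% methanol with labeled standards. Compare blank-corrected ADP per recovered monomer. Unlike muscle, old nucleotide can be exchanged for new, which subtraction misses. If the baseline is substantial, supply ATP labeled differently from the standards and measure labeled ADP.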